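When an experiment leaves a supporting need unmet, the resulting weakness is easily attributed to whatever is under study. Mouse B cells deprived briefly of serum, as when a drug is applied, yield fewer cells bearing IgE antibody. They are missing the serum's glucocorticoid hormones, and adding these back restores the response.

Shortage can also strike comparison groups unevenly. Fly cells overexpressing Hedgehog protein can run out of the cholesterol required to process it. Supplementation improves secretion of the full-length protein but not of a truncated form, so unsupplemented medium distorts the difference between them.

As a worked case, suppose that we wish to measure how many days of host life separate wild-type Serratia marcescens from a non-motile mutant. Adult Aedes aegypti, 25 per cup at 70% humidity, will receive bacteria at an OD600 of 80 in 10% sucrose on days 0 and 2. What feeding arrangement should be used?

Forcing intake by removing every alternative also removes whatever those alternatives supplied, and groups need not suffer equally. Clean water here stands where hormone and cholesterol stood, and the two strains resemble the two Hedgehog forms. The direction must be learned from mosquitoes themselves: water extends life much more with an attenuated strain, for reasons still untested. A suspension offered alone could thus understate the importance of motility.

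Fit every cup, including controls, with one cotton feeder for its sucrose treatment and another for sterile water, far enough apart to prevent wicking. Replace the water daily, and give exposed groups no clean sugar. Run matched cups without water for all treatments. Because this supplement may also lessen exposure, plate about six guts per group at 24 to 48 hours. Finally, test the strain-by-water interaction, allowing for cup and cohort, and state the survival gap under each condition.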